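A protein that enters isolated mitochondria poorly might seem to have a weak targeting signal. Yet precipitating and unfolding it, a treatment meant to ease entry, can lower import when the signal is strong, probably by removing helper proteins.

Likewise, the gene regulator YAP1 can seem scarcely bound to chromatin because it washes off during cell fractionation, while tightly held histones stay. In both cases, preparation apparently removes something on which the measurement depends.

**Exercise**

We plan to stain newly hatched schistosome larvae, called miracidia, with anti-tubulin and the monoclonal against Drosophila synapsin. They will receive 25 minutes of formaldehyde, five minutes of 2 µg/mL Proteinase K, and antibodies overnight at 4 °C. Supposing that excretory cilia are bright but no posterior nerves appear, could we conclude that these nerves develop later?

**Solution**

The targets must survive a destructive treatment before being detected. Such treatments take vulnerable components first, leaving sturdy ones to suggest that all is well. Here digestion, like unfolding, is meant to help, and the cilia may be as misleading as the histones. We could therefore underestimate the nervous system.

In cercariae, a later larval stage, Proteinase K impairs synapsin staining, probably by digesting the epitope, and often erases neural tubulin labeling while sparing cilia. Suspect this in miracidia too, and draw no developmental conclusion yet.

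Crosslinking rescues YAP1, but an epitope that is being cut calls for dropping the enzyme. Fix for 2 hours in 4% formaldehyde and permeabilize for 20 minutes in 1% SDS in PBS, without protease, which works in miracidia. Compare digested and undigested aliquots nerve by nerve.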